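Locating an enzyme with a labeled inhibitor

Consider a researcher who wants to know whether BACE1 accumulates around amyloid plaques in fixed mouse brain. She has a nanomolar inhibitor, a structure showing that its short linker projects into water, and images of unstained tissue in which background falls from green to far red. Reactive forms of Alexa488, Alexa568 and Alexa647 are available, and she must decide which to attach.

Background alone would favor Alexa647, but the enzyme binds the whole conjugate, about half of which is dye. Even with an exposed linker, exchanging dyes can change potency around a hundredfold. A weakened probe may label living cells that overproduce BACE1 and still fail in fixed specimens. Binding therefore comes first. The researcher should begin with the sulfonated rhodamine Alexa488 in preference to the cyanine Alexa647. Since support for this rule is slim, she should compare the product's potency with the free inhibitor's and verify blockable staining in fixed brain itself.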